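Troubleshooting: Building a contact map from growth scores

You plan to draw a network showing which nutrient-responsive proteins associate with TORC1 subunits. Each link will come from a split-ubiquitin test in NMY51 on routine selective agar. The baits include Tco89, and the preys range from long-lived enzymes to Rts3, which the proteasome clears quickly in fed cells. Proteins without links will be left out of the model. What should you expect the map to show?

Expect the Tco89–Rts3 link to be missing. This pair is negative on routine agar but gives a signal with an MG-132 mixture, probably through stabilization of Rts3. Other unstable preys might also be missed.

Retest their negatives on selective and growth-control SD containing 75 µM MG-132, 0.5% DMSO and 0.003% SDS for three days at 30°C. Include a negative control prey, plain plates and plates with only DMSO and SDS. Immunoblot both fusions, since a negative is uninformative unless the unstable partner rises. Mark these links as unresolved until you have retested them.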